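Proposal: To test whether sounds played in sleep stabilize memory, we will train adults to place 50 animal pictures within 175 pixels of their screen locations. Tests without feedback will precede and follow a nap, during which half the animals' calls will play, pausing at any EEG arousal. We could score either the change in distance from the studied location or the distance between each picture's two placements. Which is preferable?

Review: Waking the sleepers is little concern, given that playback stops on arousal. More consequential is that training accepts sizeable misses. Tolerated mistakes become part of what is learned, and a reminder offering no correction probably strengthens the memory as it stands.

An owl placed 150 pixels off could slide 80 pixels at right angles to that miss and finish 170 off. Your first score would record 20 pixels of forgetting, making a call that prevented the slide seem feeble.

Prespecify the second score, drift between placements, although its extra sensitivity is not yet firmly established. Exclude baseline errors more than two standard deviations above each participant's mean, and match the sets on baseline error. With conditions pooled, confirm that mean drift is below mean final error for most participants, reverting to error if it isn't. Then test uncued minus cued drift, and present accuracy as the secondary outcome.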